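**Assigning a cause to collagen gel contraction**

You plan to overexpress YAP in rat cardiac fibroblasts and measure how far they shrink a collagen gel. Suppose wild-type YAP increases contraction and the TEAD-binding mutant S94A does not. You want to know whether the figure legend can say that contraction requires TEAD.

**Problem:** That result shows only a need for the mutated region. In MCF-10A mammary cells, S94A also associates less with serum response factor and induces neither IL6 nor mammospheres, yet TEAD depletion increases both under wild-type YAP. Whether fibroblasts share this mismatch is not established.

**Fix:** Keep YAP wild-type and compare TEAD shRNA with control shRNA. Repeat both without added YAP to catch baseline changes, and verify that Cyr61 and Ankrd1 drop. Write "requires TEAD" only if knockdown takes away the extra contraction caused by YAP.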